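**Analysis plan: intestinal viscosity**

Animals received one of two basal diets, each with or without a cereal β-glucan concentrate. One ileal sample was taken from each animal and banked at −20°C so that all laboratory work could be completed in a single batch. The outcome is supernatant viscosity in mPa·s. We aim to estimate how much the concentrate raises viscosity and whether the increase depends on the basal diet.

Every sample will have been frozen before it is read. This can erase the apparent difference between β-glucan and control diets, probably through polymer aggregation, so thawed readings alone cannot support a finding of no effect.

Each sample will therefore yield two values. After centrifugation (12,000 × g, 10 minutes), one aliquot of supernatant will remain unheated. Another will be sealed, held at 80°C for 10 minutes, mixed and cooled. Both will be read at 20°C and 129 s⁻¹, and both will be tabulated.

The primary contrast, within each basal diet, is heated β-glucan viscosity minus heated control viscosity. An unheated baseline would inflate this contrast, because controls also rise about twofold on heating. Since values may span two orders of magnitude, we will fit a gamma model with a log link, including basal diet, supplement and their interaction.

Estimates will be labeled as recoverable thickening capacity. Their agreement with fresh viscosity is unestablished. If new digesta becomes available, we will measure it before and after storage and calculate recovery as stored divided by fresh.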